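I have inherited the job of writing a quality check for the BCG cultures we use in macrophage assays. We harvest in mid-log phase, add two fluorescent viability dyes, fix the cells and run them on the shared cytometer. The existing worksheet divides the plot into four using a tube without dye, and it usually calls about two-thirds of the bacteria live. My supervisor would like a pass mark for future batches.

What stands out is that the dividing lines come entirely from cells that never met a dye. Live bacteria can acquire some Sytox green background, so our worksheet may be scoring healthy cells as double-positive. I should not build a pass mark on that.

I could tell myself that BCG takes up calcein violet-AM poorly or leaks it in formaldehyde. However, log-phase *M. tuberculosis* has a similar envelope and should read around 90–95% calcein-only after fixation, with at most about 5% Sytox-only.

I will keep the unstained calcein threshold and stretch the live polygon along the Sytox axis until it holds the whole untreated, dual-stained live cluster. Dual-stained, heat-killed BCG will define the dead gate. After checking single stains for spillover, I will see whether blends with 0, 25, 50, 75 and 100% killed cells read correctly.

If the fraction stays low, I will check harvest records, because older cultures drift into double-positive territory. Ninety percent is only a borrowed expectation for BCG, so several fresh batches must support it before it becomes our pass mark.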